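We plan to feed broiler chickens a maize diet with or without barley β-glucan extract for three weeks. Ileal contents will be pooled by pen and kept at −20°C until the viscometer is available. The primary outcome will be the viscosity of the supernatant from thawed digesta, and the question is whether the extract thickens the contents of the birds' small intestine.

Every supernatant, including controls, will be measured before and after 10 minutes at 80°C. We will centrifuge thawed digesta at 12,000 × g for 10 minutes, read the supernatant at 20°C and 129 s⁻¹, heat it, cool it to 20°C and repeat the reading. Heated extract samples will be tested against heated controls, with the unheated comparison reported alongside.

A single unheated measurement could miss a diet difference. In thawed ileal digesta from pigs given about 6% β-glucan as barley extract, treatment and control supernatants read almost alike, yet differ severalfold to nearly a hundredfold once both are heated. Controls themselves roughly double. Whether chickens respond this way is unproven, so paired readings are our starting point.

As a check, a few fresh pools from each diet will be divided. One portion will be assayed immediately and the other after routine storage, both before and after heating. We will describe a stored reading as intestinal viscosity only if it agrees with the fresh, unheated value.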